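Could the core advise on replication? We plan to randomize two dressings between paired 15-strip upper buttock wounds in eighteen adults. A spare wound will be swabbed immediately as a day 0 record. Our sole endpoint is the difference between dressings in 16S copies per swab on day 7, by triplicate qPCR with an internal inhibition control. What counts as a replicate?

Dressing residue might inhibit PCR, but your internal control would reveal that. I also noticed a starting sample taken after its contents may have been removed. Such a sample can be mostly background, distorting anything calculated from it.

Buttock bacterial DNA can disappear by about 15 strips. Studies of return to baseline therefore need a reference at about 10, with separate baseline patches opposite single-use wounds. Labs' findings vary, so check that limit before attempting such a study.

Your day 0 swab may well be blank, but it never enters your endpoint, which compares two day 7 loads directly. Keep the design. Average the technical triplicates, calculate the difference between dressings within each volunteer, and analyse those eighteen differences as your independent replicates.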